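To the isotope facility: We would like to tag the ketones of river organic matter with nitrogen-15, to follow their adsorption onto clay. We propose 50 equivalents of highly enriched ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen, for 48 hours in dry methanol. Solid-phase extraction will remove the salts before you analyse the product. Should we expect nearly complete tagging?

Leftover labelled ammonium is the common concern with such tracers, but your extraction step provides for that.

We would look instead at the decision to drive the step very hard with no moderate version for reference. Useful yield often has a summit, beyond which extra force takes product away. In malaria testing, for example, extracting blood spots overnight in hot guanidine can lose scarce parasite DNA that an hour's treatment recovers, for reasons nobody has established.

Your equivalent of that long incubation is the reagent load. You risk spending more isotope to make a fainter tracer, and then overlooking molecules on the clay because they never acquired a tag.

Please do not expect completion. Amination of this kind of material works best at a middle dose, and your proposal is likely to give about half the nitrogen-containing signal of one five times smaller. The cause is unknown here too, and the evidence covers a single river source.

Pilot 2 mg portions with ordinary ammonium acetate at ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, plus reagent-free controls. Commit your isotope to the dose giving the most nitrogen-containing signal and extracted nitrogen, probably 10/2. In contrast to the blood spots, extra time is useful. Expect about a third conversion after two days and about half after a week, and start with more material if you choose the week, because carbon recovery falls.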